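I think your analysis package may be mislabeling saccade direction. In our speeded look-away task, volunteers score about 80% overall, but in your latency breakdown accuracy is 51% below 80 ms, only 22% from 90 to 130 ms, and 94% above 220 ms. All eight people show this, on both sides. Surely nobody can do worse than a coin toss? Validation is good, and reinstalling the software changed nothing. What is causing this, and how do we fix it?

This is the normal pattern for a speeded look-away (antisaccade) task, and it suggests the labels are right. People can do worse than a coin toss when something pulls them systematically towards the wrong answer, as a sudden target does.

- Below 80 ms, the saccade was launched before the target could influence it, so these are guesses and land at chance.
- From 90 to 130 ms, the target has reached the eye movement system but the voluntary command usually hasn't, so most saccades go reflexively towards it.
- Above 220 ms, the look-away rule has had time to take over.

Swapped labels would make your slow responses look mostly wrong too, and yours are 94% correct. To confirm it independently, plot raw eye and target position for a dozen fast errors. You should see a movement towards the target, usually followed by a quick correction.

Nothing in the software needs fixing. Keep the saccades under 80 ms as your chance baseline, and the 90 to 130 ms errors, because they are what the task measures. Your overall 80% mixes reflexive glances, rule lapses and response timing, so anything that makes people respond sooner can lower it. When comparing conditions, plot accuracy against time from target onset to saccade in sliding 20 to 40 ms bins, and compare the dip, the recovery to 75% and the plateau. Error timing varies between labs and can be later without time pressure, so check that each curve has levelled off before counting late errors as lapses.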